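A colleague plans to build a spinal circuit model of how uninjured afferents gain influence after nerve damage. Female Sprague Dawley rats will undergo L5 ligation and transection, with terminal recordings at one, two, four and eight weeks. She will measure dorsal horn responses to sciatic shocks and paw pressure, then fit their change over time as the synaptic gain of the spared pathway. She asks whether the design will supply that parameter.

As written, the fit could mistake returning L5 input for rising gain. Transected L5 axons grow around the suture and back into the sciatic nerve. Sciatic shocks activate a minority of L5 root filaments by two weeks and most by four, and axons reach the paw at about three to four weeks. The connection lasts at least ten weeks, so the population being stimulated changes across her series.

The essential revision is to interrupt this route before collecting the data for the model.

1. At each endpoint from two weeks onward, examine the ventral side of the ligature under a dissecting microscope. Look just proximal to the silk for a strand joining the sciatic nerve. It is translucent at first and whitens later, so take particular care in the early animals.

2. Immediately before recording, free the stump and all regrowth and divide them at the original injury site. This eliminates evoked L5 responses.

3. If any animal from two weeks onward is to count as disconnected without that cut, verify it terminally. Record from 30–50 µm filaments across most of the L5 dorsal root, and require that sciatic stimulation activates the L4 root but not L5. The L4 response shows that the stimulus works.

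4. If the model needs the timing of paw reinnervation, inject 10 µl of Fast DiI, at 5 mg/ml in DMSO, subcutaneously into the paw just after transection. Later, look for labeled L5 ganglion neurons. Label is often absent at three weeks despite conduction, so it cannot replace step 3.

5. State in the model description that re-cutting removes almost all spontaneous L5 activity too, which could change dorsal horn excitability.

The one-week paw responses already belong to spared afferents, because regrowth cannot have reached the foot. She should keep those and fit the later points to recordings made after re-cutting.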